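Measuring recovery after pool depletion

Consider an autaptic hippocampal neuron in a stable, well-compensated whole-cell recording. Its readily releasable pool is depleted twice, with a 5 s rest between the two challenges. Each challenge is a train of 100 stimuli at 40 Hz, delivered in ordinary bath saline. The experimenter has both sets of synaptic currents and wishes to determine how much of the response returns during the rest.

The pool here is emptied electrically, so the cell never experiences an osmotic shock. This matters because depletion with hypertonic sucrose can itself raise access resistance, reducing a large second response and imitating incomplete refilling. With unchanged saline and a stable recording, that cause is absent, and the conventional calculation applies with routine quality checks.

First blank the stimulus artifacts and integrate the synaptic current in each interstimulus interval. Plot cumulative charge against time for each train. Fit a straight line to the late portion, where release is balanced by replenishment, and extrapolate it back to the start of the train. The intercept estimates the pool charge. Divide the second intercept by the first to obtain recovery at 5 s.

To build a time course, repeat the pair with different rests, allowing full recovery between pairs. The usual assumptions of train analysis still hold. Both trains must deplete the pool substantially, and receptor saturation or desensitization must not appreciably alter the charge produced by each vesicle.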